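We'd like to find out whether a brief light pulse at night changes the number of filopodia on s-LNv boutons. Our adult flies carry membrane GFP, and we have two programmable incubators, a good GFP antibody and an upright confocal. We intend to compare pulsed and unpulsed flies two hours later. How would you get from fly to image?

Choose the preparation around your target, which is much finer than the structure carrying it. Preservation methods can keep a framework intact and still lose its thinnest extensions, probably by failing to stabilise their membranes. With routine immunostaining you would get convincing arbors and depleted counts, and might miss the light response entirely.

Fixation removes the abundant filopodia of s-LNv boutons, and antibody amplification doesn't bring them back, so image native GFP in unfixed brains. Dissect each in saline without tugging the dorsal surface, and settle it on poly-lysine-coated glass, posterior side up. Take fast, low-power stacks through a water-immersion objective, finishing within roughly 15 minutes. Stagger the pulses and alternate groups so that timing stays comparable. Use one reporter stock and check that both incubators hold the same temperature, because membrane reporters and temperature may each affect terminal remodelling.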